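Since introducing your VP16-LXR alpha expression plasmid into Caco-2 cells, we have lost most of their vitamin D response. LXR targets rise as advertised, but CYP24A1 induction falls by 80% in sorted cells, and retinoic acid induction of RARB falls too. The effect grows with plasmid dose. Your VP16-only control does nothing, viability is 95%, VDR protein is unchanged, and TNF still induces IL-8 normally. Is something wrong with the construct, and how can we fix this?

The construct is probably working properly but sequestering RXR, the partner that LXR shares with VDR and RAR. That fits the dose dependence, and your controls argue against toxicity or general VP16 squelching.

1. Titrate down to the lowest dose that still induces LXR targets, trying a twofold series with total DNA held constant using empty vector.
2. Cotransfect RXR alpha, starting at 1:1 with the LXR plasmid. Recovery of both CYP24A1 and RARB induction would support this explanation and provide a fix. Include an RXR-only control, since it may raise responses itself.
3. If RXR doesn't help, shared coactivators may be limiting, so try adding SRC-1.

If you need all three pathways intact, activating endogenous LXR with about 1 µM GW3965 is a gentler alternative.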